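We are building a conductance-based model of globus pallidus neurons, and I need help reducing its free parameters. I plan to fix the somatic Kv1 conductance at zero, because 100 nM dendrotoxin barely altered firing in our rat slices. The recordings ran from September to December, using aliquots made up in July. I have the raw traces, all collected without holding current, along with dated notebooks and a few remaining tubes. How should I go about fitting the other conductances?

Hold off on fixing that conductance at zero. Your toxin was already over a month old at the first recording, and dendrotoxin may lose potency within weeks despite correct freezing. If block was incomplete, the fit will make other conductances do the work of Kv1, and the model could match baseline firing for the wrong reasons.

1. Plot each cell's response against stock age. A downward trend suggests decay, but a flat one says little because you have no young stock for comparison.
2. Run a remaining tube through the original perfusion system onto Purkinje cells, with inhibition intact. Increased spontaneous inhibitory currents would support the earlier recordings. Failure would leave them uncertain, since it cannot date the loss.
3. If activity is unconfirmed, repeat with newly dissolved, verified toxin. Set exclusions in advance and finish within about four weeks. That window comes from one laboratory's retrospective observation, so trust your positive control above it.
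4. In either case, collect new threshold data. Block fast synaptic transmission, measure spontaneous rate without current, and then inject enough to regain the control interspike voltage. Otherwise, depolarization inactivates sodium channels and can offset the change you seek.
5. Average 50 or more peak-aligned spikes per condition and take threshold at 10 V/s. The shift may be only 1.5 to 4 mV.
6. Deliver increasing one-second steps and find the maximum sustained rate in the last 200 ms, which may drop even if spontaneous firing accelerates.
7. Examine cells individually for opposing changes in spike width and interspike voltage, and calculate confidence intervals.

Remove Kv1 only if the toxin demonstrably worked and those intervals exclude effects that matter to your model. If an effect appears, fit control and toxin traces together. Meanwhile, fit the other conductances across a range of Kv1 values and report which predictions depend on that choice.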